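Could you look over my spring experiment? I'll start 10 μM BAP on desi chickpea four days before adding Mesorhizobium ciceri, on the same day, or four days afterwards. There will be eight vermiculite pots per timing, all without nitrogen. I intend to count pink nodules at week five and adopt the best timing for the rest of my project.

Pick your timing from stained sections. BAP produces uninfected pseudonodules that, to the eye at least, grow pink with age, so your earliest treatment could win just by having older ones.

Add uninoculated BAP pots at each timing, and solvent pots with and without rhizobia. Stain randomly chosen structures' sections with toluidine blue, counting those with large, dark purple cells as infected. Scale each plant's total by that fraction, a sensible first attempt though unproven for mixtures. If colour and sections favour different timings, follow the sections.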